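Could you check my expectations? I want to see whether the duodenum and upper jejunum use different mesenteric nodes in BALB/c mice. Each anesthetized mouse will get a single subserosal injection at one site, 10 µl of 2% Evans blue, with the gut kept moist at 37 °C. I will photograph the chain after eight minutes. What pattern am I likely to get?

Carryover between injections is the obvious objection, and one injection per mouse disposes of it.

Less obviously, you will attribute everything that changes colour to one small origin. That holds only while the colouring agent stays confined to that origin and its outlet. Once it escapes sideways, the picture includes the neighbours' outlets too, and boundaries vanish.

At 2%, Evans blue drains within minutes but also runs along the gut, lymphatics and nodes. Expect broad, overlapping staining from your two sites. Their territories really do overlap in part, so you could easily decide that they are identical.

Switch to black Chinese calligraphy ink, for example AMI, which keeps to the injection site and arrives at the node in seconds. Be particular about this, because India ink and graphite make equally neat deposits without visibly draining, for reasons nobody has established. Chicago blue at 2% would just repeat your problem.

Test the ink as supplied in the ileum, looking for a compact spot and a darkened vessel and node inside a minute. Then inject 10 µl at each study site with a 29G needle, held flat and bevel up, and take your photograph at one minute. The duodenum should mark only the most proximal small-intestinal node, and the upper jejunum that node and the next.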